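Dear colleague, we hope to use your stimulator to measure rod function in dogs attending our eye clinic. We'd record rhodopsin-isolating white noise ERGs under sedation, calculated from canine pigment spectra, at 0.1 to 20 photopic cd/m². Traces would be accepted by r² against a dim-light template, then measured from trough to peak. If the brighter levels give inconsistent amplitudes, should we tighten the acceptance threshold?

Your acceptance test is blind to direction. Squaring a correlation gives a waveform and its mirror image the same score, so no threshold can tell them apart. A reversed trace from a bright background might pass and be counted as rod function, or fail on timing and be discarded as noise. Either way, you would miss the change in the response.

My reason for suspicion comes from mice expressing human L-opsin. At around 2.5 to 10 cd/m², their rhodopsin response can resemble a sign-reversed cone response, with little loss of size. Even in mice, laboratories report differing results, so both the effect and its range need checking in dogs.

Let's record rod-isolating and cone-isolating responses twice at each level, with matched chromaticity and a steady-background control. After cross-correlating with pigment excitation, we should compare each rod trace with the noise, then use signed correlation against your template and the negated cone response. Measure rod amplitudes and latencies only where the normal shape persists, and give any inverted traces a separate figure.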